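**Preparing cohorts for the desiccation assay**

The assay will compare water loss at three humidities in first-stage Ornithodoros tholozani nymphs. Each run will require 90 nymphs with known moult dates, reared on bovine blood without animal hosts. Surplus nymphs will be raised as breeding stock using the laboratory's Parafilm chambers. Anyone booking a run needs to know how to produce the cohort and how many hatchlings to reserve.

The cohort depends on the larval meal. Supply it by immersion, because hands-on experience is that these larvae feed poorly through membranes. Immersion is our default because it works, although it is not proven to outperform them.

1. Store larvae at 25°C and 80% relative humidity in darkness, and use them 14–32 days after hatching. Younger larvae would need a separate check.
2. Confirm that the heparinized bovine blood is no older than one week. It must be PCR-negative for *Borrelia*, which these ticks can carry.
3. **Immerse five larvae in 100 µL of blood per 1.5 mL conical tube, overnight in a 35°C water bath.** This lets them engorge without attaching to film. Log the hours, and do not enlarge groups or shorten the time without checking the yield.
4. Pipette off the blood, wash three times with phosphate-buffered saline to clear the residue, and dry the larvae on tissue.
5. Return engorged larvae to storage, one per tube, so that each moult can be dated. For ventilation, make two lid holes and cover them from inside with breathable tape.
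6. Offer unfed larvae a second meal after a week, since they may still contribute nymphs.
7. Tally engorgement, deaths and moults per larva exposed. Mortality should average below a tenth, but survival alone overstates output whenever larvae remain unfed or fail to moult.
8. Move breeding stock to Parafilm, through which later stages will feed. Give five ticks of one stage an hour over 1.5 mL of blood at 37°C, piercing the film with a 23-gauge needle for first-stage nymphs. Coat the tick side with lipids extracted from acaricide-free dog hair in 2:1 chloroform and methanol, first evaporating all solvent in a fume hood. Keep the hair source unchanged as a precaution.

To size a run, take a few tubes through steps 1–7. Divide 90 by the nymphs obtained per larva exposed, and reserve that many hatchlings plus extras for breeding.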